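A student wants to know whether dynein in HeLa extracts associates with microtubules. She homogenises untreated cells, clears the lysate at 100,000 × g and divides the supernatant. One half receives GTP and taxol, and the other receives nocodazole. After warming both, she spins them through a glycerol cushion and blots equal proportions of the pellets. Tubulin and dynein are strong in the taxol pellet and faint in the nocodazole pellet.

Most people would first compare the two pellets and take the extra dynein in the taxol sample as evidence of microtubule association. Here that reading is right.

It becomes unreliable when living cells are treated and then extracted with detergent on the dish. That residue contains nuclei, and nocodazole can send dynein to the nuclear envelope, where it resists extraction. The dynein band may then grow even as tubulin disappears. In this experiment, however, the clearing spin removed the nuclei before either drug was added, so there is no nuclear envelope to collect the motor.

Proceed with the ordinary analysis. Blot matched proportions of each pellet and supernatant, keeping the signals within the linear range. Calculate the fraction sedimented as pellet/(pellet + supernatant), and subtract the nocodazole value from the taxol value to allow for material that pellets without microtubules. Repeat with independent extracts. A reproducible difference supports association with microtubules, although it does not show whether binding is direct or occurs through a partner.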